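An enzymologist would naturally assume that yeast membranes frozen in glycerol are as good as fresh ones. Yet in crude preparations stored at −20 °C, the proton pump Pma1 can lose about half its activity. Other enzymes go on splitting ATP, so the assay still seems to work.

The difficulty is general: the components of a mixture have different temperature limits, and the survivors conceal the casualties. Consider a case from bacteriology.

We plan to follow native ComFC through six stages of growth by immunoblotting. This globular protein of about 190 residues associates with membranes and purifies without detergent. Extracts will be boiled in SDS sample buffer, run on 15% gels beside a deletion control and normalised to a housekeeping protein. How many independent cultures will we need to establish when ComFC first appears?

The number depends on a treatment that all the replicates share, because repetition cannot expose a loss common to every sample. Boiling corresponds to the freezer, ComFC to the pump, and the housekeeping protein to the enzymes that keep working. Faint early bands could vanish in every culture, giving a reproducible but falsely late onset. The resemblance is only one of pattern, since a blot needs no enzyme activity, and merely using fresh extract would not help.

Boiling can abolish the ComFC signal despite the protein's solubility and compact fold. Aggregation is a plausible explanation, but the evidence is limited and the loss unmeasured. Before fixing replication, sonicate wild-type and deletion cells on ice with protease inhibitors. Split each extract in reducing Laemmli buffer, and compare 10–15 minutes at room temperature with five minutes at 95 °C on one gel. Adopt the treatment giving the strongest band that disappears in the mutant, and estimate replicate numbers from the variation under that treatment.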